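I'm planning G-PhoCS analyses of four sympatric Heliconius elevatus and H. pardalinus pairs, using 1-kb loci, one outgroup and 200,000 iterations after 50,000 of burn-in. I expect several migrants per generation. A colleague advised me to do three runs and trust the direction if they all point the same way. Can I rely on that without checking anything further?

No. Three runs work for exposing trouble, but at the migration level you expect, agreement isn't enough to establish direction. With these species and settings, rerunning the same data changes both the estimated amount and its direction once Nm exceeds about 1. Simulated data do it too, so cleaner genotypes won't remove the risk. Three unstable runs can also lean the same way by chance.

Here is what to do for each pair.

1. Keep the three runs, giving each its own seed and leaving everything else identical.

2. Work out migrants per generation within each run: Nm(A to B) = M(A to B) × θ(B) / 4. M is the mutation-scaled migration rate, and θ(B) is the mutation-scaled size of the population receiving the migrants. Do both directions, then compare magnitudes as well as which is larger.

3. If a pair comes out consistently below about 1, report its directions and credible intervals as you normally would. Treat that boundary as approximate.

4. If a pair is higher and its runs agree, simulate data with your number of loci, sample sizes, and plausible population sizes and split time. Include one-way and symmetric migration, and analyse both with your actual priors and chain length. Claim a direction only if the one-way case is recovered and the symmetric case yields no spurious asymmetry. You need this check even if you lengthen the chains, since that remedy is unproven.

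5. Support high gene flow separately, using near-zero FST, f4 tests, ancestry tracts or a site-frequency-spectrum model.

6. If your table needs one entry per pair, use the largest Nm and head the column "maximum across three runs."

For every high-migration pair whose runs conflict or whose simulations fail, write that gene flow is high (Nm > 1) and that its exact amount and direction remain unresolved.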